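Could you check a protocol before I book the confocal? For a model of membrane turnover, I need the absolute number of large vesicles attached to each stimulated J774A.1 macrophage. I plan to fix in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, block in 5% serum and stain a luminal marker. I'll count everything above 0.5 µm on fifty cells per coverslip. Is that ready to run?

Your number depends on lightly tethered objects staying put through a step designed to dissolve things. Such steps reach beyond their intended target, and what is least secure leaves with the discarded liquid. People who make polyvinyl alcohol culture membranes meet a similar problem. Rinsing out the curing acid with water also drains away the peptides added to help cells stick, and the fibers look perfectly sound.

Your macrophages will look sound too, but many vesicles will be gone, and your model will make membrane turnover too slow.

Change the permeabilization before booking. Despite fixation, these vesicles can detach in 0.01% SDS plus 0.004% Triton. Mix 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS, giving 0.0015% and 0.0006% respectively. Apply it for 8 minutes at room temperature, wash once without pipetting onto the cells, and keep all later solutions detergent-free. Even this can cost about half the vesicles. Estimate retention by dividing transmitted-light counts after staining by those just after fixation, and enter the stained count in your model only as a lower limit.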